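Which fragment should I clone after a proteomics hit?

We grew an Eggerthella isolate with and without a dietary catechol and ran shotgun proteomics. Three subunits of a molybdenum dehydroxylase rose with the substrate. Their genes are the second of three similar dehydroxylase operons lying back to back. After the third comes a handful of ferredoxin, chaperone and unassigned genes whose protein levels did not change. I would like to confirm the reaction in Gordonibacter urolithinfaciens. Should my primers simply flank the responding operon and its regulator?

The telling detail is that unchanging group of genes at the end of a tandem array. Dehydroxylases arranged this way can share accessory genes that are expressed constitutively, so a search for induced proteins misses them. Your proposed fragment would probably give no activity, even though Gordonibacter makes dehydroxylases of its own.

Take the responding operon, its regulator and every neighbor that rises with it, then add the complete terminal group. Align related arrays from other Eggerthella genomes to decide where that group ends, and keep its promoter so that it is still transcribed.

Leave the unassigned genes in. The dopamine enzyme depends on five accessory genes, among them a hypothetical gene and one with a helicase domain, yet it can do without its predicted membrane anchor. Use this array's own set, too, since the catechin set does not support the dopamine enzyme.

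Gene-level requirements are known for just one locus in one host, so yours may differ. Look for product by LC–MS/MS alongside an empty-vector control, and only then try single deletions.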